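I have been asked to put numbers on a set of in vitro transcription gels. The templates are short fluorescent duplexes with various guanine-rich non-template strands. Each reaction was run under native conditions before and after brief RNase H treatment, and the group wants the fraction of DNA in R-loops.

The usual first move is to subtract the digested signal. However, a stable quadruplex in the displaced strand can partly protect an R-loop, so I would undercount short-loop sequences most. Instead, I'll divide the sum of both R-loop bands by total DNA in the undigested lane. To qualify, both should vanish with ITP replacing GTP, only the slower should vanish with 7-deaza-GTP, and neither should match a quadruplex-only marker. Reports of protection are mixed, so I'll test our templates with digestion time courses at 25 and 37 °C.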